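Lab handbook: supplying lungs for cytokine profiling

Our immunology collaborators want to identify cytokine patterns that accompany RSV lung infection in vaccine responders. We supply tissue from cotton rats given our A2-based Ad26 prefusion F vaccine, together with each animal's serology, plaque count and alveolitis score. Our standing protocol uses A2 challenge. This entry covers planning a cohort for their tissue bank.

The usual move is tenfold more A2, but responders stay protected and background alveolitis tends to rise.

1. Use RSV B Wash 18537 at 10⁵ pfu, because weak responses protect less reliably across subgroups.
2. Also reduce vaccination to 2×10⁵ to 6×10⁵ viral particles, preferably near the bottom, because 10⁶ or more largely cross-protects.
3. Pilot each lot for about three quarters seroconversion, since this window has limited support.
4. Bank seropositive, plaque-positive lungs separately, because they answer the question. Expect roughly half the cohort at best.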